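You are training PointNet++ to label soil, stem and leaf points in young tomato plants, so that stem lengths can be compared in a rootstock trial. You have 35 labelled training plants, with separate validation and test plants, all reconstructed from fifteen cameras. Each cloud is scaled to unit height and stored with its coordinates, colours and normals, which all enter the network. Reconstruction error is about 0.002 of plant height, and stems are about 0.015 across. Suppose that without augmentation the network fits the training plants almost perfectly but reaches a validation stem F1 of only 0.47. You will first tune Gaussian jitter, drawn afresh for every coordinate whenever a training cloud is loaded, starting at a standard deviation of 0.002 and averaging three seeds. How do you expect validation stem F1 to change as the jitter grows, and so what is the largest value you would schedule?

A nearly perfect training fit with a validation stem F1 of 0.47 suggests that my network has memorised details of 35 plants. Stem points are probably scarce, but the training fit shows that it can represent them. Fresh jitter should make memorising harder, although at 0.002 I am only adding about as much noise as the reconstruction already contains, so I expect little gain there.

How much noise would make a stem unrecognisable? At a standard deviation of 0.008, the displacement along each axis is about one stem radius, and by 0.016 the tube has become a diffuse streak. If coordinates were my only inputs, that would suggest a limit. However, each displaced point keeps its label, its colour and its stored normal. A stem point still carries the orientation of the original cylinder, its stem neighbours still have normals fanning around an axis, and soil is still brown. Much of the evidence for the right label survives well beyond the stem's width.

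Large jitter could therefore help by pushing the network away from exact positions and towards those cleaner features. Even at 0.03, the plant's overall layout remains. If I stopped the sweep near the stem radius or diameter, I could easily pick my last value while F1 was still climbing. Nor would larger values directly blur my stem lengths, since I measure those on unjittered clouds.

There must eventually be a cost, because PointNet++ uses coordinates to group neighbours. As the noise approaches a tenth of plant height, training neighbourhoods will mix separate organs and look very unlike those in validation. Where that cost takes over depends on the grouping radii and the quality of my normals, so I am much less sure of the peak's position than of the need to search widely.

I expect F1 to rise, level off broadly around 0.02 to 0.06, and then fall. Keeping the stored normals unchanged, I will double from 0.002 up to 0.128, which takes 21 runs across three seeds.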